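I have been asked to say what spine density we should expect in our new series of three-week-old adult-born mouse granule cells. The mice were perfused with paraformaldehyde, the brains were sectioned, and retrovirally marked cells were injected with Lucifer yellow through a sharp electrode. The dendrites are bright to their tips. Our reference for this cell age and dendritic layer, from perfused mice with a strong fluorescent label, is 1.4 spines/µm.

Is there any reason to move away from the reference? There would be if these young cells had been patched and filled in living acute slices and fixed afterward. Such cells can show a little over half the perfusion-fixed density, however bright they are. New spines may retract during slicing or filling, although that explanation is unproven.

Our mice, however, were perfused before anything was cut or injected. The electrode entered cells that were already fixed, so their spines had no opportunity to retract in response. A correction meant for live fills has no basis here, and it would make an ordinary result look surprisingly high.

I will therefore use the matched reference as it stands and expect roughly 1.4 spines/µm. Because labels differ in how well they reveal thin spines, I will check image quality against the reference stacks. Then I will count blind in the same layer, divide each count by the traced dendritic length, and summarize the densities by mouse as usual.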